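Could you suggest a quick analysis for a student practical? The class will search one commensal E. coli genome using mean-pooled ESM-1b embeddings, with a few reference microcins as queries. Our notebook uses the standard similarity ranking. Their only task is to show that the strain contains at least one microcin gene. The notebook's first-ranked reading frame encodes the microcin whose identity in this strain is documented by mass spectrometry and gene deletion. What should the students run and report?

Most people would begin with cosine similarity, and that is the right choice for your class. Cosine causes trouble when a whole E. coli genome is searched with these embeddings and a blank is taken to mean absence, because a real microcin can sit below the top five whichever other microcin is the query. Labs differ in their results on this, so a search meant to support negatives needs checking against known members in a whole genome, with unnormalized Manhattan or Euclidean distance as the recommended ranking.

Your students only have to show presence, and the leading hit has independent confirmation. Any additional microcin that ranked poorly would leave their answer unchanged.

Have them calculate (q·x)/(‖q‖‖x‖) between each query q and each reading frame x, then sort from highest to lowest. They should match the first hit's coordinates to the documented gene and cite the mass spectrometry and deletion evidence. Keep the notebook as it is, and have them report that the strain contains a microcin gene.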